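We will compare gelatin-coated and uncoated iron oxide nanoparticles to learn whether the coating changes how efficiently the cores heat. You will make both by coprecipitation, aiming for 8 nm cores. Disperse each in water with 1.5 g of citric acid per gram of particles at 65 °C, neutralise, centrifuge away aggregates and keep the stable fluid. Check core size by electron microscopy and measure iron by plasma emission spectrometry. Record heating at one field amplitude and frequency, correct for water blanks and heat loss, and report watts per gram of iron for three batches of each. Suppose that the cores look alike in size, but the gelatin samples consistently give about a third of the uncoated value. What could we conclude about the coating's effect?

A threefold gap is large, so I first wonder whether gelatin could cause it by hindering rotation. An 8 nm core has a magnetic anisotropy barrier comparable to thermal energy, so its moment flips in nanoseconds, whereas the whole particle takes around a microsecond to turn. Internal relaxation dominates, and restricting rotation should matter little. Nor can gelatin trap the heat, which crosses a shell a few nanometres thick in nanoseconds or less.

The cores themselves could differ. In this regime, heating per gram scales roughly with volume, relaxation time and magnetisation squared. Going from 8 to 7 nm could halve it, as could a 30 percent fall in magnetisation. If gelatin is present during precipitation, it could alter magnetic order in cores that look alike under the microscope.

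Then there is the iron in the denominator. A gram of magnetite contains about 13 mmol of iron, and 1.5 g of citric acid is about 8 mmol. Only around a tenth of the iron lies at the surface, so the acid is in large excess over binding sites. Warm citric acid dissolves iron oxide, and one-to-one complexation could take up 60 percent of the iron, or more if gelatin makes up part of the weighed gram. Iron citrate can stay soluble after neutralisation and survive centrifugation. The spectrometer counts it, although it produces essentially no heat. Spinning out aggregates raises its share further. If particles held 75 percent of the iron in one fluid and 25 percent in the other, identical cores would show the whole gap in every batch. I cannot tell how far dissolution proceeds, but the capacity is there.

I am confident that this result alone would show only that the gelatin fluid heats less per gram of total iron. Before attributing that to the coating, I would remove dissolved iron by ultrafiltration and repeat the heating and iron measurements, then compare magnetisation curves of the washed particles to see whether the cores really match.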